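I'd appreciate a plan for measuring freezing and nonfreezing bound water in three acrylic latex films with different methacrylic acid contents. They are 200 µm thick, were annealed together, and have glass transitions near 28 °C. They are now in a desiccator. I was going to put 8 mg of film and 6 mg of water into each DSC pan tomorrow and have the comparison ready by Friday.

Start soaking the films today, and postpone the comparison until they have spent seven days in excess deionized water. Scanning soon after adding water can lose the freezing bound peak and between a sixth and a half of total bound water. Thermal cycling does not repair that error, which could swamp your acid effect.

Record dry masses first, and follow uptake daily on extra pieces. If uptake has not leveled off, quote the soak time with your results. Shorter or hotter treatments remain unverified, so they would need week-soaked controls.

After immersion, weigh and hermetically seal each specimen. At 5 °C/min, heat, cool, heat and cool between −60 and 60 °C. On that final cooling, integrate free water near −20 °C and all the signal around −40 to −50 °C, which your acid comonomer may split. Divide the heats by a stated crystallization enthalpy. Bound water equals total water minus free water, and removing the freezing bound portion leaves nonfreezing water. Normalize to dry mass, and check that bound water roughly follows the weight gains.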